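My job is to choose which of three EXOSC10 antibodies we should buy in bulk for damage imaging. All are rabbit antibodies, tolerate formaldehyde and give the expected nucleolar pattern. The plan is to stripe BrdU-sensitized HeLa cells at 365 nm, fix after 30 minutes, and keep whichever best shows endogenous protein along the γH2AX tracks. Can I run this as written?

I'd be judging reagents on a minor share of their antigen, with the bulk shining close by. Any probe struggles under those conditions: the main deposit swamps the picture, and probably ties up protein that might otherwise reach the test site.

So even an excellent antibody could show glaring nucleoli and hardly any stripe. I might reject all three for something that is a property of the cells.

I need to get EXOSC10 into the nucleoplasm before comparing them. Each test dish will have 40 nM actinomycin D for one hour before the laser, staggered so that no antibody benefits from longer release. That dose mainly inhibits RNA polymerase I. If the stripes look weak, I won't just add more, because inhibiting polymerase II impairs recruitment. I'll first check in unirradiated cells that nucleolar staining has fallen and nucleoplasmic staining has risen.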